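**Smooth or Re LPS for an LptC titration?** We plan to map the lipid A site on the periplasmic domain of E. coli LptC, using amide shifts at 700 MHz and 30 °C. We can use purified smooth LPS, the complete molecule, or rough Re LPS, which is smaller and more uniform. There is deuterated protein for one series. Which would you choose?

**Best answer.** The smaller ligand lacks a large water-loving part. Removing such a part from a greasy molecule can leave the binding group intact but out of reach, because the material no longer disperses well.

Here that part is the O-antigen. Without it, LptC may meet too little lipid A to shift, and your only series would suggest that it doesn't bind. Rough LPS can fail with E. coli transport proteins even in detergent, although the evidence is thin.

Start with smooth LPS, even for a lipid A site. Add about 0.1 mg/mL in matched, detergent-free buffer, and compare intensities with the LPS-free spectrum before each further addition. Some other proteins lose whole domains' signals at 0.2–0.5 mg/mL, probably by binding micelles. If your peaks hold, continue to about 0.8 mg/mL, expecting small, mappable shifts without saturation.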